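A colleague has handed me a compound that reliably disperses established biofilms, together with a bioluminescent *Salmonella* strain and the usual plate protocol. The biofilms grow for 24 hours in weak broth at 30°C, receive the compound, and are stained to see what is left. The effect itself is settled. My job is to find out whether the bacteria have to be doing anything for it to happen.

The whole argument will depend on whether my inactive cells really are inactive. It is tempting to borrow the fraction of a percent of sodium azide that keeps buffers clean. However, preventing growth in a bottle says little about stopping a biofilm. If I underdose, the cells can still respond and I will mistakenly call the effect metabolism-independent. A realistic first guess is 6% (w/v), applied for 2 hours.

Little evidence stands behind that guess, so the first plate is for finding the dose. I will swap the spent broth on grown biofilms for the same medium carrying 0.5–10% azide, leave some wells free of it, and let the reader measure light every 15 minutes until morning. The winner is the lowest concentration, at the shortest exposure, that reaches background and stays there for as long as my assay lasts. Making 10 mL of 6% uses 0.60 g, a possibly fatal amount, so this is fume hood work.

Then comes the real test. Pretreated wells split four ways, with compound or vehicle in either full-strength azide or plain medium. The block is reversible, so pretreatment alone would not hold. I will sample after 2 and 4 hours and watch a twin plate for light returning in the presence of compound. Once the azide is washed away, safely ahead of any acid, I can stain with crystal violet, subtract blanks, and compute 100 × compound / matched vehicle for percent remaining.

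What would convince me? Azide by itself must spare the biomass. If dispersal then fails under azide but resumes in plain medium, active cells are probably needed. If it continues with the light suppressed, they probably are not. Failure in both settles nothing, and I would check viability and try the compound on azide-naive biofilms. Finally, light only approximates ATP and 6% azide is very salty, so I will add viable counts and a matching 5.4% sodium chloride control.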